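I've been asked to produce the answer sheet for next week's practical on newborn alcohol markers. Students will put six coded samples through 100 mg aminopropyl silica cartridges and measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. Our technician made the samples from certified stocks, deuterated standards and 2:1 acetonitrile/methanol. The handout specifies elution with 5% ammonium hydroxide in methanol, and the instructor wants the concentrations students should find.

Is that eluent suitable? It causes trouble with real meconium because it carries off retained impurities too. There I would take EtS off with ammonia in acetonitrile, clear the impurities with 1% formic acid in methanol, and raise the acid to 3% for EtG.

But these samples were made entirely from stocks and solvent. They contain no meconium impurities, and methanolic ammonia recovers both compounds almost fully from clean solutions. I'll follow the handout.

I'll condition each cartridge with 1 mL methanol and 1 mL of 1% aqueous formic acid, then load the sample. After a 1 mL methanol wash and three minutes under vacuum, I'll collect both compounds in 1 mL of freshly mixed eluent. I'll blow that down with nitrogen at 50 °C and take it up in 100 µL of 0.1% aqueous formic acid.

Solvent calibrators match these samples, so I'll read the internal standard ratios against an ordinary curve. Once I've checked the concentrations against the technician's preparation record, they can go on the answer sheet.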